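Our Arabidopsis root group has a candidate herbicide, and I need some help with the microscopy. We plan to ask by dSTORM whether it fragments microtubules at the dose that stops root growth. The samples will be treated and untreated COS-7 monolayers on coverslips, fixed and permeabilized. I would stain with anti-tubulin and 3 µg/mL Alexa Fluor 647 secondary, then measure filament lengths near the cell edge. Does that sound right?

A dSTORM image is built by locating single blinks against background. In whole-mount Arabidopsis roots, excess secondary adds background and makes those positions less precise, and bench experience says 1-10 µg/mL can leave no clear filaments. Root workers therefore start near 0.04 µg/mL and, as labs get differing results, compare it with their usual dose. Your samples are animal monolayers. They have no tissue to trap antibody, and their blinks separate well at ordinary labeling density. Stain both groups with 3 µg/mL secondary and measure the lengths as planned.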